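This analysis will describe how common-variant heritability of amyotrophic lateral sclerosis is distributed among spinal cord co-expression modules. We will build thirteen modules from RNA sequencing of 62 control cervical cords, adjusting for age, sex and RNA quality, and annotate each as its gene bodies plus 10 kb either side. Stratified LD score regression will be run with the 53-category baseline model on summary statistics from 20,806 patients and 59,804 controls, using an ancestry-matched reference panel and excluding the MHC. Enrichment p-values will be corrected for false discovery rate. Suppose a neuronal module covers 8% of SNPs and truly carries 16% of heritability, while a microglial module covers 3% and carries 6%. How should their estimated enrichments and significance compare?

Both modules should show about twofold enrichment, since 16/8 and 6/3 both equal two, but the neuronal module should have the narrower interval and will probably have the smaller p-value. It covers about 2.7 times as many SNPs. If the standard error falls roughly with the square root of annotation size, its z-score should be about 1.6 times the microglial one, although LD structure and sampling noise will move that ratio. ALS has modest common-variant heritability, so the neuronal module could pass false discovery correction while the microglial module misses it, or both could miss.

Could generic gene features undo this reading? Neuronal genes tend to be long and conserved, and sequence in and around genes is enriched for the heritability of many traits. That would matter if we claimed that a module was specific to ALS, or that co-expression itself caused the enrichment. Our aim is to describe where ALS heritability lies, and a module carrying 16% of it does so whether or not it also carries heritability for other diseases. Gene length is already counted in the SNP denominator. The baseline model also fits coding, conserved, intronic and regulatory annotations jointly with the module, which guards against misallocating their signal. Any contribution beyond those features appears separately in the module's regression coefficient. Generic features therefore give no reason to expect either estimate to move far from its true value.

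The straightforward reading holds. We expect similar enrichments near two, with stronger statistical support for the neuronal module because it is larger. We will report both with their intervals, and will not take significance in only the neuronal module as evidence that it is more enriched than the microglial one.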